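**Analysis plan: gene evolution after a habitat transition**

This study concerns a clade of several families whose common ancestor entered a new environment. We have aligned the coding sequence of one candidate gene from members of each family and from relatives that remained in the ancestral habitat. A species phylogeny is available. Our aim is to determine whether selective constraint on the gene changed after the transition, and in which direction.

We will estimate selection intensity with RELAX (K < 1, relaxed; K > 1, intensified). The clade-wide estimate will be provisional, because one family can drive significant intensification while another is relaxed. Each predefined family, including internal branches, will therefore be tested against the same explicitly labelled outside relatives, with the remaining families unlabelled and p-values corrected for multiple testing. We will summarize the clade with one K only if the family estimates agree in direction. Otherwise, we will report each family individually. Because subdivision reduces power, nonsignificant results will count as inconclusive.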